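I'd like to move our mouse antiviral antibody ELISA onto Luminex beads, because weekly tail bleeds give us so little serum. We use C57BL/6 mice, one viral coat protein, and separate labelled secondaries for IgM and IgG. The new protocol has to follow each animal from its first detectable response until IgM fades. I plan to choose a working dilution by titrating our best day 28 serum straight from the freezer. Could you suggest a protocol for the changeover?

Build the protocol around serum heated once at 56°C for 30 minutes and tested at 1:20, with separate IgM and IgG cutoffs from identically treated negatives. In mouse bead assays, active complement makes unheated serum read roughly two- to tenfold low at 1:20. Your day 28 serum would stay positive while weak IgM disappeared, and dilution rescues only abundant IgG.

Results differ between labs, so run early bleeds and negatives on one plate, both heated at 1:20 and prepared as you planned. Adopt heating if it separates those groups more clearly.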